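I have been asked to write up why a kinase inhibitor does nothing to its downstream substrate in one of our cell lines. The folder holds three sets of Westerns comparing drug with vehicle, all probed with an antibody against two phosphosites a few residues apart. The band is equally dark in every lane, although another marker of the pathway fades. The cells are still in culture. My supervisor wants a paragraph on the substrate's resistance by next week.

Before I write "resistant", what makes up that band? The datasheet says either phosphate is enough for binding. A molecule going from two phosphates to one therefore still counts, and a growing single pool could cover for a shrinking double pool. More blots would only repeat the sum.

The forms differ by 79.97 Da, so I can separate them by mass. I'll grow SILAC cultures, give vehicle to the light and drug to the heavy, and mix equal protein. I need a protease that leaves both sites and the epitope on one peptide. Our blotting antibody, coupled to beads, will then pull both forms from the digest for MALDI.

For each form, I'll divide heavy by light, then divide by the same ratio for a separately captured unmodified peptide to correct for protein abundance. Swapping labels should invert the raw ratios.

Masking is only a possibility so far. If the double form drops while the single rises, the substrate responded. If both hold steady, I have much better grounds for that paragraph.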